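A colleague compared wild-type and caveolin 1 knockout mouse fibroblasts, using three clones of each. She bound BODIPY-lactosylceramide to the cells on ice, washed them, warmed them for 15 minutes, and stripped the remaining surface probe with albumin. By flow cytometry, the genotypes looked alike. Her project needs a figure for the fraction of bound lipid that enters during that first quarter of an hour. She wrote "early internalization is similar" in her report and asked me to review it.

Her design suits her question, and she should keep it.

A short pulse misleads when it is used to decide whether cells without caveolae sort glycosphingolipids normally. Caveolae bud slowly, so other routes probably dominate the first minutes, and lysosomal accumulation emerges only after hours of lipid excess. That question calls for 5 µM albumin-complexed probe for 3 hours at 37 °C, followed by a 1-hour chase without probe. Her question, however, concerns entry during the first 15 minutes, which prolonged loading cannot measure.

She can finish the work in the usual way:

1. Grow all clones to similar density, and include unlabeled cells to measure autofluorescence.
2. Bind the probe on ice, using the same concentration and time for every dish, and wash in the cold.
3. Keep one set cold and unstripped to measure total bound probe.
4. Strip a second set with cold, fatty acid-free albumin, without ever warming it, to measure surface probe that resists removal.
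5. Warm a third set to 37 °C for 15 minutes, chill it, and strip it identically.
6. Harvest all sets in the cold, and record the median fluorescence of live, single cells at fixed settings.
7. Subtract autofluorescence, then calculate the internalized fraction as (warmed and stripped − cold and stripped) / total bound.
8. Repeat on separate days, and report each clone along with the uncertainty in the difference between genotypes.

Similar values are what I would expect, and her sentence can stand as a statement about early internalization. Findings on caveolae and lipid traffic are mixed across laboratories, so she should check that the agreement holds in each of her own clones on the repeat days. She does not need to add a long incubation to this report.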